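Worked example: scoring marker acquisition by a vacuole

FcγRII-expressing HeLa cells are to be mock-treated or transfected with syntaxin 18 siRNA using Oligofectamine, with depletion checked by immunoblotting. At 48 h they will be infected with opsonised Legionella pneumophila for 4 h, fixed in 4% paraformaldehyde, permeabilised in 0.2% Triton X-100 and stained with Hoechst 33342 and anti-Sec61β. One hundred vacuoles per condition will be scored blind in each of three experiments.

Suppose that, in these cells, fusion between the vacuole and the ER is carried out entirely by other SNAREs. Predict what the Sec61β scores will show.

Sec61β staining around a vacuole tells me that rough ER membrane has joined it or lies closely against it. By four hours, many Legionella vacuoles should have reached that stage. If other SNAREs carry out all the fusion, removing syntaxin 18 leaves that machinery available, so any fall in the score would have to be indirect.

The indirect route I take most seriously is disturbed ER organisation. Syntaxin 18 supports Golgi-to-ER traffic and ER structure, and strong depletion can produce membrane patches and disperse the Golgi. To lower this score substantially, though, it would have to deprive vacuoles of early secretory membrane or put rough ER out of their reach. A reorganised ER is still abundant and still carries Sec61β, and a 48-hour knockdown usually leaves some protein. A positive-or-negative score at four hours should also tolerate modest changes in membrane supply. I therefore think a large loss is unlikely, and the same images would show any gross ER collapse.

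I predict that the proportion of Sec61β-positive vacuoles will be about the same in knockdown and mock-treated cells, within the variation between experiments, despite clear syntaxin 18 depletion on the immunoblot.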